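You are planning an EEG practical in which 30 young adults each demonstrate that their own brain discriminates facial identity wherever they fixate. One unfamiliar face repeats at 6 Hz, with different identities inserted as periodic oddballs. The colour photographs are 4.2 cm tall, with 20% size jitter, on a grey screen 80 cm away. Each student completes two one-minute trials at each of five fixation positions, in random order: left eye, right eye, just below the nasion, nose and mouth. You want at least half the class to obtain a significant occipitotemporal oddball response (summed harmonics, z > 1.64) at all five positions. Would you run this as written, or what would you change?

Requiring success at all five positions makes the target demanding. If the five tests were independent, each would need to succeed about 87% of the time for half the class to pass. Correlation within students eases this, but the weakest position still limits the result, and each position receives only two minutes of data.

The timing is unlikely to be the obstacle. A 6 Hz stream suits identity discrimination, one-minute trials give fine frequency resolution, and summing harmonics against a threshold of 1.64 is sensitive. Size jitter reduces simple image-based adaptation, while random order spreads fatigue across positions. No multiple-comparison correction is needed when every test must pass.

The geometry is less comfortable. A photograph 4.2 cm tall at 80 cm subtends only 3 degrees. Such a face is recognisable, but telling unfamiliar identities apart in about 167 milliseconds, with each image masked by the next, is harder than recognising it at leisure. A smaller image offers less usable detail and may produce a weaker oddball response. Even a modest loss matters at less favourable positions, such as the mouth or one eye. Neighbouring fixation targets would also lie less than a degree apart, so ordinary gaze errors would blur the conditions.

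A height of 10 cm gives about 7 degrees. This separates the targets and improves the available detail while keeping the internal features close to central vision. It also adds no recording time, whereas more trials would leave the targets crowded.

Enlarge the faces to about 10 cm tall at the same 80 cm distance, scaling the fixation positions with them, and run everything else as written. The 3-degree faces pose a real, though unproven, risk of leaving too few students significant at all five positions. With larger faces, reaching half the class is likely but not assured.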